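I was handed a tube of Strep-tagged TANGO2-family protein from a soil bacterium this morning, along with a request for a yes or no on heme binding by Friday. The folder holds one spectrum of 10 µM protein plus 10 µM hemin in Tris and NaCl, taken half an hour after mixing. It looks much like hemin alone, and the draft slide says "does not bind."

A spectrum like this arises when little complex has formed yet. With ferric hemin, this family's 412 nm peak can take upwards of four hours, though DTT can make it earlier and taller. That knowledge comes mostly from one homolog, so I'll test ours directly.

I'll run paired mixtures with and without 5 mM fresh DTT, keep them dark, and scan hourly for six hours. DTT can damage heme, so I'll subtract matching hemin-only and protein-only tubes of the same age. Meanwhile, the slide should say that slow or reductant-dependent binding is untested.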